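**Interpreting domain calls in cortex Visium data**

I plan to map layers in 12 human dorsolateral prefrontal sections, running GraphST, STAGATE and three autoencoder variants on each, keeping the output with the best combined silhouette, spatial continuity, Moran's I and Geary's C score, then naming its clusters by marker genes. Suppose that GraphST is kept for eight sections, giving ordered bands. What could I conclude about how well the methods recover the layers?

The first thing to establish is what the selection score rewards. Silhouette measures how compact and separated clusters are, while continuity, Moran's I and Geary's C largely measure the same property, namely that neighbouring spots resemble each other. None compares a cluster with an anatomical layer.

The score could still be a useful proxy, since real layers are continuous, and it should reject speckled failures. Among plausible maps, however, it can favour the wrong one. Layers 2 and 4 are only a few spots wide, and expression changes gradually across many boundaries. A map that absorbs those layers and divides a thick layer or white matter into broad bands can outscore the correct map. GraphST and STAGATE also share information between neighbours, so they directly produce the smoothness being scored, especially if labels are refined afterwards. This bias only has to exceed the score gaps between reasonable candidates to change the winner, which is quite likely.

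Naming the clusters by markers offers limited protection. Bands cut at almost any depths along a laminar expression gradient will show markers in the expected order, even when boundaries are misplaced or layers merged. The discarded outputs also never receive that check.

The supportable conclusion is therefore that GraphST scored best on compactness and smoothness in eight of twelve sections and, if the markers fall in order, captured the broad laminar axis. This does not establish that it recovered individual layers accurately or better than the other methods. Answering that requires independent layer annotations, against which all five outputs on every section can be compared using adjusted Rand index and per-layer overlap, particularly for layers 2 and 4. If these are the twelve public spatialLIBD sections, manual annotations already exist, and the same comparison will show whether the score picks the most accurate map.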